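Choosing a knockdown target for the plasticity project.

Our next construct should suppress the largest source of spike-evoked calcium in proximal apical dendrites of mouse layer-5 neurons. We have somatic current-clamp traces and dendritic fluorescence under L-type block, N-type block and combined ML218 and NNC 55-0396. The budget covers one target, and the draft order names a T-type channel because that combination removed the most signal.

1. Hold the order until you have imaged the dendritic spike under each blocker. Somatic traces can miss local changes, and effects vary between labs.
2. If the T-type combination lowers the spike, retest with a chemically unrelated blocker, since the lost calcium may belong to other channels.
3. If N-type block widens the spike or raises calcium, lost BK channel activation may conceal its contribution. Repeat after 1 μM iberiotoxin, calculating 1 − (signal with both)/(iberiotoxin signal) for that broadened spike.
4. Rank targets only from selective blockers that preserve the local spike, or you risk suppressing the wrong channel.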